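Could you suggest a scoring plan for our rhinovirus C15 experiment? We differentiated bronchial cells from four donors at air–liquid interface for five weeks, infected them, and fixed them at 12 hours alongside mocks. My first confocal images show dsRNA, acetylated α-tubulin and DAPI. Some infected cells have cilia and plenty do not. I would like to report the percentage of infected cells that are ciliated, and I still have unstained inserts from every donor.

Stain the spare inserts with FOXJ1 added. By 12 hours, infected ciliated cells can lose apical tubulin while keeping this transcription factor, so counting cilia would put them in the wrong class. Sharper images will not recover tubulin that has dispersed.

Use J2 for dsRNA (IgG2a, 1:1000) and 2A5 for FOXJ1 (IgG1, 1:200), with isotype-specific secondaries. Add conjugated anti-acetylated tubulin last, and keep DAPI. Set thresholds using tufted and untufted cells in each donor's mock. Take full-depth stacks at steps of 1 µm or less, matching each dsRNA signal to its nucleus in orthogonal views.

Call every FOXJ1-positive cell ciliated, and separately note tubulin as apical, dispersed or absent. Include but flag clearly tufted FOXJ1-negative cells. Cells with neither marker are non-ciliated, and untraceable cells are listed apart. Per donor, divide ciliated infected cells by all scorable infected cells, then repeat using tufts alone.

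Results differ between labs, so check yours. Tuftless FOXJ1-positive cells should be commoner among infected cells than among neighbors or mocks if infection, rather than immaturity, explains them.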